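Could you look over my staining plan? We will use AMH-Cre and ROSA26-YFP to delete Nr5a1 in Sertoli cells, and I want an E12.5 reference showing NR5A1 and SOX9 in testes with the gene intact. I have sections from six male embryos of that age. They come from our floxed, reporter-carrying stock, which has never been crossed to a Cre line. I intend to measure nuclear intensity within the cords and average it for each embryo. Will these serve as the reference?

Yes, they will. An E12.5 reference becomes unsafe when the embryos carry AMH-Cre and are assumed to be unrecombined because the driver is cited as acting at E14–15. Such dates establish only that deletion has occurred by then. The reporter can be on throughout the Sertoli population at E12.5, with protein loss roughly a day behind, so finding onset in those animals takes earlier samples. Laboratories report mixed timings, and you should check yours if you later want to date the deletion.

Your embryos come from a stock with no Cre, so nothing has excised the gene. You need no earlier collection for this reference.

Go ahead with these steps:

1. Stain all six embryos together, including a section without primary antibodies.
2. Image them with identical settings, avoiding saturation.
3. Outline Sertoli nuclei using GATA4 and their position in the cords.
4. Subtract background and calculate one mean per protein per embryo.

Report the mean and spread across embryos. When you compare mutants, match their stage and stain reference sections alongside them.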